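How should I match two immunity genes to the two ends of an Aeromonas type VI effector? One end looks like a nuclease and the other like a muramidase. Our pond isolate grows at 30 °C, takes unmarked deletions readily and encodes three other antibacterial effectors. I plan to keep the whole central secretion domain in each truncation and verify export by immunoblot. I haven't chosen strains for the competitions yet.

Best answer: The usual fear is that half an effector won't be secreted, which your construct design and blots already address. The open choice of prey matters more, because you are identifying protectors by rescue. Rescue is visible only where there is harm to prevent, and removing a protector doesn't necessarily make a cell vulnerable. Where it doesn't, both the harmful activity and its antidote drop out of the results.

The tempting prey is your isolate with the locus deleted. Should it tolerate the muramidase, you would get a tidy map with one toxin, one immunity gene and two apparently useless leftovers. This is directly established for just one Aeromonas effector, and nobody knows why it happens, so treat it as a possibility to test.

Plan on two prey species, because kin lacking immunity can survive a working, delivered domain. Try laboratory E. coli, first checking that each domain is toxic when expressed there, with the muramidase sent to the periplasm. For the attacker, delete your effector and the other three, keeping immunity and structural genes. It should secrete Hcp yet kill no more than a secretion-deficient mutant. Residual killing suggests an effector you've missed.

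Give this attacker an empty vector, the full effector or either truncation. Compete each against E. coli and deleted kin carrying neither, either or both immunity genes, starting at four attackers per prey cell for four hours on agar. Assign a pair wherever one gene, but not the other, protects against a truncation.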